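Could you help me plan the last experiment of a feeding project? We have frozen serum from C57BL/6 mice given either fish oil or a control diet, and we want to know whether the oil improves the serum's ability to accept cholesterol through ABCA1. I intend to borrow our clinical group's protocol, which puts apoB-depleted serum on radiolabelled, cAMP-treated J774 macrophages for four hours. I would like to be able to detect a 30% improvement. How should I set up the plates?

Set them up for a very small signal. With ordinary mouse serum, expect total efflux near 10-12%, of which only about 1 percentage point, plausibly 0-2, goes through ABCA1. Your 30% improvement therefore amounts to roughly 0.3 points. ABCA1 contributes substantially with your colleagues' human sera, but assuming the same for mice can inflate its share severalfold. Mature HDL accepts cholesterol mainly by other routes, which would dominate your readout.

1. Add 0.4 volumes of 20% PEG 8000 to each serum and spin out the precipitate. Dilute the supernatant to 2.8% in medium, which corresponds to 2% serum.
2. Give half the labelled wells 0.3 mM cpt-cAMP for 16-18 hours, and leave half untreated.
3. Apply every serum to at least three wells of each kind for four hours. Include serum-free blanks and lipid-free apoA-I in both halves.
4. Compute 100 × medium counts / (medium + cell counts), then remove the matching blank.
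5. Take treated minus untreated efflux as your ABCA1 proxy. Retain negative values, and report both totals with it.
6. Calculate its standard error as sqrt(s1²/n1 + s2²/n2), where s is each condition's standard deviation and n its well count.

Run a pilot before thawing everything. If wells have a standard deviation of 0.5 points, triplicates leave an error of about 0.4 points per mouse, which exceeds the effect you want to detect. Choose well and animal numbers from the pilot's scatter, and compare diets with the mouse as the replicate.

Differences near zero need not mean failed induction, provided cAMP raises efflux to apoA-I severalfold. Nor would matching totals rule out a dietary effect on ABCA1.

The 1-point expectation rests on one laboratory's work and may not hold if the diet substantially alters HDL, so let your own paired wells replace it.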